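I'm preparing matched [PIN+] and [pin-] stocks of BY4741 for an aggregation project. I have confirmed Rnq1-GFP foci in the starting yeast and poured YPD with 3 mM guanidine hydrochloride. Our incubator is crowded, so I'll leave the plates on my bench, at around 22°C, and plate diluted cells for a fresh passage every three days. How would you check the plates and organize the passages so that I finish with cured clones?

Most people would streak a loopful, see growth and carry on. On your bench that can mislead, because diluted cells may fail where a streak survives. The 3 mM that is gentle at 30°C can delay or abolish wild-type colonies at 22°C. Such failure doesn't show that your cells need Hsp104, and arrested cells won't be cured, since curing requires division.

The best fix is to borrow space at 30°C. If you can't, the sparse evidence offers no proven bench dose, so determine one.

Spot a dilution series, covering your passage density, on 0, 0.5, 1, 2 and 3 mM at 22°C. Squeeze one matching set into the incubator to test the batch. Note colony sizes on day three and keep watching for latecomers. Use the highest concentration that consistently gives separate colonies, and passage whenever those have grown, however long it takes.

Finally, score Rnq1-GFP foci in clones grown without drug, beside untreated controls. If tolerable doses leave the prion intact, transiently express dominant-negative Hsp104.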